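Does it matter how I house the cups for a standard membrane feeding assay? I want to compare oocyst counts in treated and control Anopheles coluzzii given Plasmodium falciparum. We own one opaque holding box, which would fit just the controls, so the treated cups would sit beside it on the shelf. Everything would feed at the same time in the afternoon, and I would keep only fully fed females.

Yes, it matters. Keeping A. coluzzii in dark enclosures before, during and after the feed gives more infected mosquitoes and more oocysts than standard lighting does. That holds at the same feeding time and without any detectable change in meal size, so your precautions do not settle it. Boxing only the controls confounds the comparison and could make an inactive treatment look protective. Give both groups identical light, containers and covers at all three stages. Either get a box that holds everything or leave every cup on the shelf.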